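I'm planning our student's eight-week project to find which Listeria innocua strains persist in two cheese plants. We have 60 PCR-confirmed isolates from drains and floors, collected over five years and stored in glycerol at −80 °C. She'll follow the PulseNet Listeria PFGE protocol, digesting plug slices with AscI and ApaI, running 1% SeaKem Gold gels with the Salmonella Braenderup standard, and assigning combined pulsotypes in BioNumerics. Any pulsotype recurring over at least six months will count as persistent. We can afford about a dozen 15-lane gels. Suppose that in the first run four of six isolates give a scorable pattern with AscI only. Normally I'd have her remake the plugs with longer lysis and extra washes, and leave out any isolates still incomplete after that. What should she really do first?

Poor lysis is the usual suspect, but both enzymes get slices of the same plugs. A scorable AscI pattern tells me those plugs contain intact, accessible DNA, so longer lysis has little to fix. Nuclease damage or degradation during electrophoresis should spoil both digests, and years in glycerol should not affect just one. Residual detergent or salt could inhibit ApaI preferentially, and ApaI loses activity if incubated too warm. Still, assuming the other two isolates cut with both enzymes in the same batch, a general reagent failure is unlikely.

That leaves me wondering about the DNA itself. Listeria strains carry different restriction and modification systems, and the methylation that protects their own chromosomes can also block a laboratory enzyme. ApaI recognises GGGCCC and is sensitive to cytosine methylation. If that is the cause, no washing will help, and the failure will follow lineage. Dropping incomplete isolates could then remove an entire resident clone, which is exactly what she is looking for. Four similar AscI patterns would strengthen that suspicion, while DNA stuck near the wells would distinguish failure to cut from small fragments that are merely crowded.

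I also have little room for repeats. With three standards per gel, twelve gels give 144 sample lanes, and two digests of 60 isolates need 120. Repeating failures at anything like this rate would exceed the budget.

I'm confident that remaking plugs is the wrong first move, though methylation is only my leading explanation. I'd have her first reread the existing gel for uncut ApaI DNA and shared AscI patterns, then redigest washed slices of the four existing plugs once with fresh ApaI, beside one that worked. If they still resist, she should record that as a trait, keep every isolate, and assess persistence from AscI across all 60, marking matches supported by only one enzyme as provisional.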